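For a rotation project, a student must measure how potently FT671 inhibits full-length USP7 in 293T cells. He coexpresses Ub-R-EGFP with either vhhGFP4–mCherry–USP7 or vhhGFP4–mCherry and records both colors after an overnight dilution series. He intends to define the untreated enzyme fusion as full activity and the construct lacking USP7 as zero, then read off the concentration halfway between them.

**1. Why might his curve never reach halfway, even with complete inhibition?**

His zero is probably too low. USP7 anchored by a high-affinity nanobody can preserve nearly as much reporter without catalysis as with it, exceeding what the nanobody preserves alone. A catalytically dead fusion reveals the real floor. Rescaling to that floor cannot rescue an assay with almost no range left.

**2. Which change would make inhibition visible?**

He should weaken the tether by putting R35Q into vhhGFP4, at the arginine directly ahead of the conserved framework 2 tryptophan. As a rough guide, he can expect to sacrifice half the active rescue while removing most of the background. The remaining signal then depends largely on catalysis.

**3. What must he establish before quoting an IC50?**

The approach rests on truncated enzymes, so he must show that full-length active and dead fusions differ strongly at the same mCherry level. The active fusion must also outperform untethered USP7 and respond to FT671. He can then titrate stable pools for 16–24 hours and fit EGFP normalized to untreated cells.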